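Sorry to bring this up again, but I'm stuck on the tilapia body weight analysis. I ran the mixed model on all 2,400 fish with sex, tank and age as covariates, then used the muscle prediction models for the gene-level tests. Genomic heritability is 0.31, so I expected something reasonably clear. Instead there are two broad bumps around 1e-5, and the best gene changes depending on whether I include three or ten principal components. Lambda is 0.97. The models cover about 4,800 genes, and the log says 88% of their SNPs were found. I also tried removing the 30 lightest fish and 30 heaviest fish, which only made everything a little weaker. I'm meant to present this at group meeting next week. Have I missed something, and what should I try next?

Nothing here suggests a mistake. A heritability of 0.31 can be spread over many small loci, as is typical for body weight, leaving none clearly detectable in 2,400 fish. Your lambda and SNP coverage are fine, weak genes readily swap ranks, and trimming the extremes removed your most informative animals.

Put those 60 fish back and keep your original model as the primary analysis, showing the other PC setting as a sensitivity check. The one rerun worth doing, if you haven't already, is leaving the tested chromosome out of the relationship matrix, which can recover power in large families. Then repeat the gene tests against a threshold of about 1e-5 (0.05/4,800). SNPs need a stricter threshold, so those bumps remain suggestive.

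For group meeting, show the heritability with its standard error, Manhattan and QQ plots, and both regions with their candidate genes. Add a power estimate: at 5e-8, you have roughly 80% power for a variant explaining 1.6% of the variance, somewhat less with relatedness. You can fairly say that weight is heritable and appears polygenic, with no major locus detected.

Afterward, more fish or a meta-analysis will help most, and liver or pituitary models could cover genes that muscle misses. If breeding is the goal, your data are already suitable for trying genomic prediction.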